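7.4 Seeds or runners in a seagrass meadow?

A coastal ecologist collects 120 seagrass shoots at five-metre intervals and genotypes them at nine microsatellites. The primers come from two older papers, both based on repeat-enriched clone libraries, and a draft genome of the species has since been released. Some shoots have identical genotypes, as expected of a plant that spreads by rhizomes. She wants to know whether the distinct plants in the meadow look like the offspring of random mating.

The usual statistic is the standardized index of association:

r̄d = Σcov(j,k) / Σ√(var(j) × var(k))

The variances and covariances describe distances between samples at loci j and k, and the sums cover all locus pairs. Significance is judged by shuffling each locus separately.

Nine primer pairs, however, need not represent nine loci. Markers developed without a genome can amplify overlapping DNA, and these are inherited together however freely the plants mate. Among L equally variable markers, m fully redundant pairs raise r̄d by about m / [L(L−1)/2]. One pair among nine contributes about 0.03, or less if the association is incomplete. Removing clones leaves this bias in place, and collecting more shoots makes a false rejection more likely. The first two steps below therefore matter most.

1. **Locate the markers.** Align primers or flanking sequences to the draft genome and group any that are nested, overlapping or adjacent. Separate contigs do not guarantee independence. For unplaced markers, cross-tabulate alleles and run poppr's `pair.ia` on provisionally clone-corrected data. An outstanding pair only suggests linkage, so report any removal on that basis as a sensitivity analysis.
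2. **Keep one marker from each group.** Prefer the most reliably scored, then the most complete, then the most diverse.
3. **Identify clones afresh.** Assign multilocus genotypes using the retained markers, check that the genotype accumulation curve reaches a plateau, and reduce each genotype to one shoot.
4. **Test.** Run `ia` with 999 permutations on all shoots and on the clone-corrected set. Base the conclusion on the corrected set.
5. **Exchange the representatives.** Another member of each group should give the same answer. If significance requires both members of a pair, suspect redundancy.

Association that survives these steps may reflect mixed lineages or recent admixture. Test lineages separately if samples allow, and check claims about ancestry with genome-wide SNPs.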